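A microbiologist would naturally assume that if a mutant enzyme supports growth, the altered residue is dispensable. Yet bacteria need so little biotin that a crippled biotin-making enzyme, when overproduced, can meet demand even without its catalytic serine.

Likewise, yeast strongly secreting a protein from a methanol-induced promoter can stain as darkly on a blot without methanol as with it, probably because a trickle accumulates and saturates the stain. In both cases, a remnant passes for the whole.

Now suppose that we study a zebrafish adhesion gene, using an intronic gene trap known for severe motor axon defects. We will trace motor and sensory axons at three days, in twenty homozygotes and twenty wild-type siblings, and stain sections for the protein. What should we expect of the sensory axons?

Our zero is a gene that has been interrupted but is still there. Whatever output survives may satisfy undemanding processes while demanding ones fail. Splicing around this trap could therefore leave sensory axons normal even if they need the gene, and we would wrongly call it motor-specific.

In fish, that is only a suspicion. But the mouse Sema6a LacZ trap, despite strong phenotypes, apparently retains enough function to spare a whole retinal cell type. So make a germline deletion, confirm protein loss by western blot, and compare both axon classes at matched age and background. If sensory neurons don't stain, recheck them across development with a tagged allele, imaging whole cells.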